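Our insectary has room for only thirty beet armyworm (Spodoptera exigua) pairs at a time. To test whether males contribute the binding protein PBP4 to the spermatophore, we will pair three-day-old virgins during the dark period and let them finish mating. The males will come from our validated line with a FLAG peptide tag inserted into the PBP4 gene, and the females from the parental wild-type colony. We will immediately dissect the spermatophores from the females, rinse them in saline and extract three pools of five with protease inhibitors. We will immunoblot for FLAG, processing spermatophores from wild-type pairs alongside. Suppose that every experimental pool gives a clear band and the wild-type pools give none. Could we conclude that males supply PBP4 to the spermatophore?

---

Finding a protein in a spermatophore taken from a female normally leaves its origin uncertain, because either partner could have supplied it. Here only the male carries the tagged gene. The female may well make her own PBP4, but she cannot make a FLAG-tagged version, and using virgins excludes material from an earlier mate.

An anti-FLAG antibody can recognise unrelated insect proteins, and a spermatophore is rich in protein. Such a band should also appear in spermatophores from wild-type pairs, however, since they share the parental background and are processed alongside. A clear band in all three experimental pools and none in the controls makes cross-reaction a poor explanation.

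Could tagged protein arrive by accident? Pheromone-binding proteins are abundant in antennae, but you are removing a discrete structure from inside the female and rinsing it, without dissecting the male. Stray scales or surface traces are very unlikely to give clear bands in three separate pools. Immediate dissection and protease inhibitors also limit degradation, which in any case would tend to erase a signal.

The tag itself could in principle alter where the protein goes. Yet it is a short peptide inserted at the native gene in a validated line, so expression remains under the gene's own control, and there is little reason to expect it to send PBP4 into the ejaculate. Your numbers also suit the question. Fifteen experimental and fifteen control pairs fit the insectary, and although pooling hides variation between males, three positive pools require at least three independent transfers. You are asking whether transfer happens, and that is enough to show it.

With that result, you could conclude with good confidence that males supply PBP4 to the spermatophore. The claim does not depend on knowing which male tissue makes it, what it does there or whether females add some of their own. The design answers the question you have asked, so run it as you have described it.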